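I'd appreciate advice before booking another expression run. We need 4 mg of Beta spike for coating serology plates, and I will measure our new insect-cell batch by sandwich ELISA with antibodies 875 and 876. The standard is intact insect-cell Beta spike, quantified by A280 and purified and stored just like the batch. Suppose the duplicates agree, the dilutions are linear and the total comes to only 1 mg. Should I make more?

Yes, that reading would mean you need more protein.

A low result from this pair is misleading when ancestral spike is measured against a Beta calibrator. It then appears roughly four times scarcer than it is, although each antibody binds both variants well on its own. Good duplicates and linear dilutions do not reveal that error. The protection is to give each variant a standard of its own, independently quantified and prepared like the sample.

You already have that arrangement. Your batch and standard are both Beta, they share an expression system and handling, and the standard's concentration comes from A280. There is no difference between variants to correct for and no reason to add a second curve.

Fit the standard curve as usual, interpolate the wells within its working range, and multiply by their dilution factors. Average those concentrations and multiply by the batch volume. If the answer is 1 mg, book a run large enough to supply the missing 3 mg plus your normal allowance for purification losses.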